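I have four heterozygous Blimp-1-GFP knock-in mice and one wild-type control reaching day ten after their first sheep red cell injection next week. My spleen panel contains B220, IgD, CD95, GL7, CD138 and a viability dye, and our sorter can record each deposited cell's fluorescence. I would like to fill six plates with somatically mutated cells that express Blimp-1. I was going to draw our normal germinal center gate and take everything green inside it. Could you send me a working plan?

Those plates would give you mutated cells, but they would miss a later stage of differentiation. Germinal center cells appear to lose GL7 as Blimp-1 rises, so your normal gate cuts off a mutated, GFP-bright population. Ignoring GL7 would instead admit dim cells that are mostly germline and probably extrafollicular. You need to judge both signals together.

1. Gate live, single, B220-positive, IgD-low, CD95-positive cells, leaving GL7 unrestricted.
2. Display GL7 against GFP. Define GFP positivity using the wild-type mouse's germinal center cells. Split the positive range, roughly 1.5 to 2 logs, into dim and bright, guided by CD138, which appears mainly on bright cells.
3. Collect GL7-positive dim cells, GL7-positive bright cells, and **GL7-low or negative bright cells**. The last group is the one you would have lost.
4. Reject **GL7-negative dim cells**. Also reject conventional B220-intermediate, CD138-positive plasma cells, which are bright but mostly unmutated this early.
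5. Do not exclude on CD138 alone, since late germinal center cells express it, and do not add light or dark zone gates. Use the indexed B220, CD95 and CD138 values to refine the border between GL7-low bright cells and plasma cells.
6. Sort straight into PCR plates, because bright cells clone poorly on feeders.
7. Reserve wells for both rejected fractions, for follicular B cells as the error background, and for GFP-negative germinal center cells as the mutated reference.
8. Analyze in-frame sequences without premature stops, using bases of quality 30 or higher. Mutation load is 100 × germline mismatches ÷ bases assessed. Keep fractions in which most cells exceed background.

The evidence for these gates is thin, particularly for rejecting the dim fraction, so those extra wells matter. Measure in your own spleens how many cells the old gate loses. Remember also that mutations only suggest germinal center origin and do not establish antigen specificity.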